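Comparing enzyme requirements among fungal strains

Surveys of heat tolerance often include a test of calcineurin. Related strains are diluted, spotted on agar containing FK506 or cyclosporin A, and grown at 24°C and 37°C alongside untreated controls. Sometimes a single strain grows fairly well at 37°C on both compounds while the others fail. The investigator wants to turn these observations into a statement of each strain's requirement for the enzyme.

Two separate effects can make that requirement look too small. The first is incomplete inhibition. Each compound must accumulate in the cell and bind its own partner protein, and neither their agreement nor their potency in relatives proves that this happened sufficiently in the tolerant strain. Removing the gene will probably be more harmful.

Construct two independent deletions in each background, preferably complemented at the native locus. Plate fivefold dilutions of mutants and parents, with and without drugs, for 48 hours at both temperatures. Estimate dependence from the untreated pairs as about 5^n-fold for n spots lost, discounting defects at 24°C. A mutant that fares worse than its treated parent points to partial inhibition. Further drug damage to a mutant points to other targets, which can reverse the bias.

The second effect comes from the assay. A mutant that outgrows its counterparts on agar may be just as impaired as they are in liquid. Confirm rankings in triplicate shaken cultures at both temperatures for up to 96 hours. Neither effect is widely documented, so measure both in each tolerant strain.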